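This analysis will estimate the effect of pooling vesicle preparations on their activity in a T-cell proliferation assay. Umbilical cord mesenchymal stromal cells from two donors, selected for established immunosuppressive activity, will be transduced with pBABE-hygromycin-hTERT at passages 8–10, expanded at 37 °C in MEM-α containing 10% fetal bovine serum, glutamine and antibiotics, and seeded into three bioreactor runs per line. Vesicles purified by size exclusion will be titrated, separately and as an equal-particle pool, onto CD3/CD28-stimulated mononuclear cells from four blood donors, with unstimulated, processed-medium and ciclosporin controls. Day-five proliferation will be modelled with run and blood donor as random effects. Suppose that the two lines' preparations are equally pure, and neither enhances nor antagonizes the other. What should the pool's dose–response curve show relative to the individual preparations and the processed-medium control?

The pool should suppress proliferation in a dose-dependent manner, with its curve lying between those of the two individual preparations at the same total particle dose. Proliferation should fall progressively below the processed-medium control, which should remain near the fully stimulated level. If the lines are similarly potent, all three vesicle curves will overlap.

Each dose of the pool contains half a dose from each line. With equal purity and no interaction, those contributions add, so pooling averages activity per particle. For parallel curves with the same maximum, the pool's half-maximal dose will be the harmonic mean of the individual values.

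Could hTERT immortalization have removed the activity being compared? Both lines would have to lose it for the pool's curve to be flat. That is unlikely, because both donors were selected for suppression, and hTERT extends lifespan by maintaining telomeres while generally preserving stromal cell function. A modest change in either line would carry into both its individual preparation and the pool, leaving the expected relationship intact.

Unstimulated and ciclosporin wells will establish background and confirm that proliferation can be inhibited. Suppression will be expressed relative to processed medium, and the pool's potency compared with the additive prediction, with confidence intervals accounting for run and blood donor. Agreement will mean that pooling preserves activity while evening out differences between the lines.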